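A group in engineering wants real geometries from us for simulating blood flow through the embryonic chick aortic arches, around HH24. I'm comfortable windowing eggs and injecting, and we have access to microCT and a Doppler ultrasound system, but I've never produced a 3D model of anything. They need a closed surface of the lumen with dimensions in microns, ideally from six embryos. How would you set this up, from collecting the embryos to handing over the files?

I'd cast the lumens and scan them by microCT. Incubate about 18 eggs to HH24, roughly four days, to get six good fills. First record Doppler velocities at the outflow tract and dorsal aorta at 37.5°C, since the engineers will need boundary conditions for each embryo.

Through a pulled glass needle in the ventricle, flush with warm heparinised saline, nicking a vitelline vein for drainage. Follow with diluted Microfil, slowly, because excess pressure distends the arches. Let it cure, fix overnight in 4% paraformaldehyde, mount in 1% agarose and scan at 5 micron voxels or finer. If casting proves difficult, iodine staining is easier, though lumens can shrink or collapse.

In 3D Slicer, which is free, threshold the cast and keep the distal outflow tract, paired arches (normally III, IV and VI) and dorsal aortae. Smooth lightly, export as STL and check in MeshLab that the surface is watertight. Compare diameters with live images, since a 10% underestimate raises calculated resistance by about 50%.

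Send one pilot model for meshing before doing the rest, and ask how they want the inlet and outlets cut and capped. STL stores no units and Slicer works in millimetres, so scale by 1,000 and include a reference diameter in microns with each embryo's stage and Doppler traces.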